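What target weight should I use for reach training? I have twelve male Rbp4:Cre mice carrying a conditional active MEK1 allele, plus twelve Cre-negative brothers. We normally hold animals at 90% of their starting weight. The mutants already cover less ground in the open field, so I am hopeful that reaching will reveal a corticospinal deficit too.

Don't diet them to any target. Rbp4:Cre turns on MEK1 in the liver too, and the resulting animals, with their oversized livers, can become ill and die even at 90%. Instead, take food from both groups for 2-4 hours, test for 5 minutes once a day, and let them eat freely afterward. Watch body condition daily, and halt fasting and get veterinary help if it slips.

Your open-field result could also reflect poor general health, although that link is unproven. Call it reduced spontaneous activity unless brain-restricted MEK1 activation reproduces it.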